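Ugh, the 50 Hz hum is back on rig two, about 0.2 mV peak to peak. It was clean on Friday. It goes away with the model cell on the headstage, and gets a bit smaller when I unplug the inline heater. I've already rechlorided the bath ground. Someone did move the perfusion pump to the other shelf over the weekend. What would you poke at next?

I'd go for the pump first, since it's the thing that changed. A quiet model cell largely clears the amplifier and headstage, and suggests the hum is entering through the bath. Saline-filled tubing makes a good aerial, and it may now run past a mains cable.

With a pipette in the bath and the trace on screen, switch the pump off, then unplug it at the wall. Next, empty the inflow and outflow lines in turn, since an air gap breaks the electrical path. Change one thing at a time, and work through these suspects.

- The tubing or pump is picking up or radiating mains. If an air gap kills the hum, reroute the line away from power leads and add a drip chamber. If unplugging is enough, move the pump back or further from the cage.

- The move created a ground loop. This is likely if the hum persists with the pump off but vanishes when it's unplugged. Put it back on its original socket, and check that the rig's grounds meet at one point. Don't disconnect any mains safety earth.

- A ground lead got knocked. Check continuity from the cage, table, microscope and heater shield to the common ground. Test the bath ground's lead and connector too, as rechloriding won't fix a cracked joint.

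- Saline spilled during the move. Salt under the chamber or around the heater can give the bath a second path to ground, so rinse with distilled water and dry thoroughly.

The heater may just be adding to the pickup through the same fluid line, so I'd leave it unplugged while you hunt and reconnect it last.

If none of that works, unplug everything except the amplifier and digitiser, then add things back one by one. Gravity feed should get you recording today if the pump is the culprit. I'd keep the notch filter as a last resort, because it can distort field potentials.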